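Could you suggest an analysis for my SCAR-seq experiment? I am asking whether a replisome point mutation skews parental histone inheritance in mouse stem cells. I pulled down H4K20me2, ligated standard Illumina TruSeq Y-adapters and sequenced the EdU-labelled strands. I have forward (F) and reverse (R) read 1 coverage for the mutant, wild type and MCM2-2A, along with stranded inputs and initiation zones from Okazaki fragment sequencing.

Use the usual partition score, **(F − R)/(F + R)**. Its sign needs reversing when the counted read represents the complement of the nascent strand, as is reported for IDT xGen UDI-UMI adapters. You used standard TruSeq adapters and counted read 1 from nascent DNA, so F already represents the nascent forward strand.

1. Express each strand's coverage as counts per million in 1 kb windows, and smooth across 30 windows on either side.
2. Subtract the corresponding stranded input, replacing negative values with zero.
3. Drop windows in which both strands are under 0.3 counts per million.
4. Calculate the score and average it around your initiation zones.

A curve that lies below zero on the left and above zero on the right means that parental histones favour the leading strand. The opposite shape means that they favour the lagging strand. Your MCM2-2A sample provides the routine check and should lean strongly towards leading. You can then compare the new mutant with wild type directly from the plots.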